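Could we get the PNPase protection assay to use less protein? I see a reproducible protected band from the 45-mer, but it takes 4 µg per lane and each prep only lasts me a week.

Probably, and five- to tenfold less is a reasonable aim. For a 50 kDa protein in 20 µl, 4 µg is 4 µM, far above what most specific RNA binders need. I'd work in this order:

1. Shrink the reaction. Going from 20 to 5 µl at the same concentrations saves fourfold without changing the chemistry. Load all of it.
2. Titrate the protein in twofold steps down to 1/32 of its present concentration, and use about twice the lowest level that gives full band intensity.
3. Keep the RNA low, around 1 nM if radiolabelled. If you detect it by staining, the RNA itself may be setting your protein requirement, and a 5′ label will help most.
4. Use the least PNPase and shortest time that clear the no-protein lane, since excess enzyme catches RNA whenever your protein lets go.
5. Use low-binding tubes with 0.1 mg/ml RNase-free BSA and 0.01% Tween 20 to limit losses on dilution.

If you still need micromolar protein, run a gel shift with RNA well above the Kd to measure the active fraction. A low value with an A260/A280 near or above 1 suggests copurifying nucleic acid, which a high-salt wash or heparin column should remove.

If preps also lose activity over that week, snap-freeze single-use aliquots in 10% glycerol and store them at −80 °C.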